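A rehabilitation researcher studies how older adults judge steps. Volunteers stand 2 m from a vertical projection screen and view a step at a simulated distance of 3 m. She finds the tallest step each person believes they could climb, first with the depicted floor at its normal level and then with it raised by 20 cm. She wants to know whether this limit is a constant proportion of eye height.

Question 1. Why might subtracting 20 cm give the wrong eye height?

Answer. Viewers may perceive eye level well away from the vanishing point, and that level can climb with the depicted floor.

Question 2. What should she measure?

Answer. In each scene, every volunteer should align a horizontal line with their apparent eye level six to ten times. Its mean on-screen height above that scene's step base, multiplied by 3/2, is their subjective eye height.

Question 3. What should she report?

Answer. She should give each limit divided by both subjective and geometric eye height. Subjective scaling remains tentative, so she should test whether either ratio holds across floors.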